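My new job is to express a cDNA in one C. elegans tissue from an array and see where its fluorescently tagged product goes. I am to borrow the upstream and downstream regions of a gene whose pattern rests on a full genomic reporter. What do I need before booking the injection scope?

First I'll amplify that gene's introns as short PCR fragments, since the original reporter had them and my construct won't. Without native introns, glb-12 flanks fail in the somatic gonad, and co-injected fragments restore usable expression. Whether my gene is similar needs checking.

Building the introns in might serve equally well, but fragments spare me recloning. I'll inject with and without them at 2–6 ng/µL, holding total DNA constant, and inspect the target tissue in about ten worms per line, three lines per mix. If the signal depends on the fragments, they stay in my mix.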